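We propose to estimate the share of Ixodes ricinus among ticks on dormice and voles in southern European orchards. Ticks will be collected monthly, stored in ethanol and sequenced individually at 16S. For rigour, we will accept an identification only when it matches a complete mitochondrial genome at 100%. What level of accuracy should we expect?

This rule is strict about how closely a sample fits a reference, and silent about how the reference got its name. Tightening a threshold removes poor fits, but a perfect fit to a mislabelled standard survives any threshold. Narrowing the eligible standards can also remove the very ones that would have disagreed.

Your mitogenome requirement discards the short voucher sequences, while admitting JN248424.2. That record is labelled I. ricinus, but its 16S region matches I. acuminatus exactly and clusters apart from other I. ricinus. Matching I. acuminatus would therefore swell your vector count, while real I. ricinus with unrepresented variants would be dropped. I can't put a figure on the accuracy, since neither your species mix nor the frequency of such records is known.

A perfect mitogenome match is insufficient, so please replace the rule. List the plausible species, and obtain several independent references for each, short ones included, sequencing vouchers where none exist. Retain records whose amplicon region clusters with their own species in a bootstrapped maximum-likelihood tree, and derive cutoffs from those. Assign names where morphology and COI concur, and report the remainder as provisional.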